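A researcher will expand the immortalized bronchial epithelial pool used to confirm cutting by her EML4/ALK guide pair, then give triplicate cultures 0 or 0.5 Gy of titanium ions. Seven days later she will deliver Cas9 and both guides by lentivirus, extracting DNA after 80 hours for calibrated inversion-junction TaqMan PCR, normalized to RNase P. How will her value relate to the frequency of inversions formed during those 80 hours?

Her value will overestimate the frequency of inversions formed during the 80 hours, because it will include inversions inherited from the earlier guide test.

A pool used to confirm cutting has already received Cas9 and both guides. Some of its cells will have joined the two breaks in the inverted orientation, and these stable rearrangements are passed on during expansion. Their junctions are essentially the same as those she intends to induce, so the TaqMan assay counts both. Calibration and RNase P normalization give junctions per genome, but cannot reveal when they formed.

This background could be substantial. Paired guides can produce inversions in roughly a percent or more of cells, so the first round could contribute as much signal as the second. By comparison, 0.5 Gy is extremely unlikely to break and join both loci within reach of the primers, and mispriming should give little signal with a specific probe.

Both dose groups will start with the inherited junctions, but sharing them still inflates the absolute frequencies and pulls any fold change towards one. For illustration, a true rise from 1% to 2% on a 2% background would appear as a rise from 3% to 4%.

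She should use parental cells that have never received Cas9 and the guides. If she must use this pool, she should measure and subtract the signal in matched cultures given no new virus at each dose.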